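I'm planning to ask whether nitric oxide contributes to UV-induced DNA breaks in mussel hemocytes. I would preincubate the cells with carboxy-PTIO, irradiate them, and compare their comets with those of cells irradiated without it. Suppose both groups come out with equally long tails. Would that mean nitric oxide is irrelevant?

I couldn't say so yet, because the scavenger might make tails itself. Despite protecting plasmid, carboxy-PTIO gives embedded human lymphocytes about 60% damage with or without plasma exposure (1 mM distilled-water stock, 30 minutes, 37 °C). Labs disagree, and some other systems show unchanged or reduced damage, so for mussels this is a risk to check. I'll run unirradiated hemocytes with scavenger alone, matching dose, embedding and incubation. If they're clean, I'll read the result as no protection. If they're damaged, or I lack them, I'll leave nitric oxide's role undetermined.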